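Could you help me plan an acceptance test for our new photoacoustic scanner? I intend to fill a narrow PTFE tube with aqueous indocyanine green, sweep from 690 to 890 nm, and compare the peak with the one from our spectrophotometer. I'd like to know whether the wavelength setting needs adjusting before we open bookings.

That test could fail a healthy scanner. In narrow PTFE, this dye forms a ring, and its spectrum moves about 20 nm redward while its bands even out.

Add matching tubes of copper sulfate, nickel sulfate and water, and measure each absorber's cuvette spectrum, A. Look for the ring beside the sulfate discs. Convert each background-subtracted tube mean, S, to S × A_copper / S_copper at every wavelength. Let nickel decide, since copper must match. If nickel follows its cuvette spectrum while the dye departs, discard the dye curve and accept the wavelength setting.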